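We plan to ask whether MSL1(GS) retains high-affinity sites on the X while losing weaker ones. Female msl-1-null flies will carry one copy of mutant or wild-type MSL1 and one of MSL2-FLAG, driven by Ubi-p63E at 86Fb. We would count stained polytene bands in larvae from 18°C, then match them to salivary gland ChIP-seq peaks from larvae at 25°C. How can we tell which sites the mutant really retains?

Occupancy of a site depends on both its affinity and the supply of binding complex. In the simplest model, the occupied fraction is f = C/(C + K), where C is the free complex concentration and K is the dissociation constant. Multiplying C and K by the same factor leaves f unchanged. A band or peak alone therefore cannot separate a change in affinity from a change in supply.

Matching bands to peaks treats C as equal in the two sets of larvae. Yet adult msl-1-null females carrying the wild-type pair of these transgenes accumulate more of both proteins at 18°C than at 25°C, contrary to the familiar behavior of GAL4/UAS. The same increase has not been established in glands or for MSL1(GS). Since the equation needs comparable supplies, we check abundance directly.

1. Keep mutant and wild type at equal copy number, and compare them only within a temperature.
2. For each genotype, send half the vials from one cross to each incubator, leaving temperature as the variable.
3. Dissect female third-instar glands at the same stage, since these supply both maps.
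4. Load undiluted, twofold and fourfold diluted extracts from both conditions on a single gel. Record total protein, then detect MSL1 and FLAG, because either partner could limit the complex.
5. Using lanes where signal tracks loading, calculate A = band signal/total protein, and then A(18°C)/A(25°C) for each protein.
6. Rear an independent batch to confirm any departure from one.

MSL1(GS) binds the X poorly even in MSL2-expressing female larvae at 18°C, so its broad defect will be visible. The finer claim about individual sites is the one that needs this check.

If both ratios are about one, align the maps as intended. Otherwise, try spreads and ChIP at 25°C first, and call a site retained when the two agree at that temperature.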